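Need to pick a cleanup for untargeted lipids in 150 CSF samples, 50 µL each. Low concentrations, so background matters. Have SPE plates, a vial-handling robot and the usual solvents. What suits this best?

I would use a small-scale MTBE extraction in glass vials on the robot. It removes salts and protein with broad lipid coverage, whereas SPE can add leachables and lose classes.

To 50 µL of CSF, add 150 µL of methanol containing internal standards and 500 µL of MTBE. Mix for 10 minutes, add 75 µL of water and centrifuge. Collect the upper layer, re-extract once, dry under nitrogen and reconstitute in 40 µL of 1:1 isopropanol/methanol.

If the robot pierces caps, use plain PTFE discs, since MTBE leaches siloxanes from punctured PTFE/silicone septa during mixing. The discs can core and do not reseal, so fit a conical side-port needle, keep vials cool and process promptly.

Use single solvent lots, and randomise samples among pooled QCs and process blanks that undergo every puncture and mix. Pilot it on spare CSF first, keeping features at least five times above the blank.

If very polar lipids matter most, precipitate with four volumes of isopropanol instead, accepting more salt. Save SPE for targeted oxylipin work.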